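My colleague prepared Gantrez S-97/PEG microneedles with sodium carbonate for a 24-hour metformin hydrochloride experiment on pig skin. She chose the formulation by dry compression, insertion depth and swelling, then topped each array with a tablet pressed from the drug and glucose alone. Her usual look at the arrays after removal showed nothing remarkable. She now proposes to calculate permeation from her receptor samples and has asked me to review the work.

Selecting a hydrogel by dry strength and swelling is standard practice, and its weakness is that it ignores what the dissolving reservoir might do to the needles. That matters when a tablet is rich in hydroxypropyl-β-cyclodextrin, which, on limited evidence, can make this Gantrez gel leave tips in skin within a day.

Her tablets contain only metformin hydrochloride and glucose, so that cause is absent. Glucose is not known to have the same effect, and the drug dissolves readily in water without a complexing agent. Her routine inspection also raised no concern. She has no reason to change to PVA/PVP, and a glucose control would simply duplicate the experiment she has done.

She should go ahead with the analysis. That means converting receptor concentrations to cumulative amounts, correcting for the drug withdrawn at each sampling, and plotting amount per unit area against time. The slope of any linear region gives the flux. She can report this with the percentage of the dose delivered at 24 hours and the variation between replicates.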